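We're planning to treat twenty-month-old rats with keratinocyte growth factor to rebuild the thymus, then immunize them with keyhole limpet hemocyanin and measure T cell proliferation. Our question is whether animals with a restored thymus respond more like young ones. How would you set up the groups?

A treated group's average blends animals that regrow with any that don't. In aging mice given a pulse of β5t-driven Myc, only about a third regrow despite similar reporter labeling, so pooling dilutes the benefit. For your rats, that is a risk to check. Run a pilot to find the responding fraction and calibrate ultrasound volume against thymic cell counts. If nearly all regrow, group by treatment. Otherwise, divide the responders needed by that fraction, treat at least that many, scan before immunizing, and analyze enlarged, unenlarged, aged-control and young rats separately.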